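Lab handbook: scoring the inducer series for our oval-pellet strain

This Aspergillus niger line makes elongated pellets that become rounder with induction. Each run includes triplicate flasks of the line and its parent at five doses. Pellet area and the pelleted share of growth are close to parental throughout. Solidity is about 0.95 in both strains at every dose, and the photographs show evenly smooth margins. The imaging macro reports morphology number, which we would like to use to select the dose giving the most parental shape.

Morphology number depends on two features of an elliptical pellet, being close to (solidity/aspect ratio)^1.5. It hides rescue when normal hyphae reappear in patches and lower solidity just as aspect ratio improves. In this line, solidity is constant and the margins stay smooth. Nothing offsets the change in aspect ratio, so the usual ranking by morphology number is appropriate.

1. Run the macro with the routine outline check, because touching pellets can be read as one long object. It calculates 2√A × S / (√π × D × AR) from area A, solidity S, maximum diameter D and aspect ratio AR.
2. Average the scores within each flask, since pellets sharing a flask are not independent replicates.
3. Calculate each dose's difference from the parent at that dose, with an interval across flasks. Matching allows for effects of the inducer itself.
4. Select the dose with the smallest gap, as the score here directly reflects rounding. Report doses that cannot be distinguished as tied, so that noise does not decide the choice.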